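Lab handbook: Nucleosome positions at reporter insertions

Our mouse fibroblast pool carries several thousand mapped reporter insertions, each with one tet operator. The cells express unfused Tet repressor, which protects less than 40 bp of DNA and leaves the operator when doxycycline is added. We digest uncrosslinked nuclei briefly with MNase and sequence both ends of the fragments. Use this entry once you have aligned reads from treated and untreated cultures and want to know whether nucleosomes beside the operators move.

Use the ordinary core nucleosome window for this system.

That choice would be risky at sites bound by large complexes such as REST or CTCF. In lightly digested native chromatin, those sites can yield fragments of about 122–137 bp, so a broad window may count factor as nucleosome. There you would profile the flanks at about 162–188 bp and follow the central fragments separately. You would also need H3 and condition-matched factor ChIP to interpret them, since CTCF sites may hold fragile nucleosomes.

Our repressor protects less than 40 bp, which is far too little to pass for a nucleosome. Discarding the 147 bp class would only waste reads.

1. Compare the libraries' length distributions to confirm similar digestion, because digestion affects which nucleosomes are recovered.

2. Keep properly paired fragments of 138–161 bp from both cultures. This range brackets the nucleosome core.

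3. Plot fragment length against midpoint distance from the operator in untreated cells, where the repressor is bound. Labs report mixed results on fragment sizes at bound sites, so this routine look checks that any footprint lies well below the window in your preparation.

4. Count midpoints in 10 bp bins around the operators and smooth over three bins. Midpoints estimate nucleosome centres, and smoothing reduces counting noise.

5. Divide each profile by its mean across the plotted region. This removes differences in depth, so the curves compare positioning rather than absolute occupancy.

6. Overlay the two conditions and inspect heatmaps with the insertions in the same order, because an average can conceal subsets that behave differently.

Read the peaks as nucleosome positions in the usual way, and report shifts that recur across replicates.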